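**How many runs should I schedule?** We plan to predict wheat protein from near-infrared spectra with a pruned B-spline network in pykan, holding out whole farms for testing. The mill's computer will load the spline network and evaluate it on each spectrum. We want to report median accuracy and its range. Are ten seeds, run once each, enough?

**Best answer.** Leakage between related samples is the common concern, but holding out farms addresses it.

Your schedule lets one run speak for each seed. That can fail when a procedure chooses between nearly tied alternatives, where rounding may tip the outcome. This is probably why pykan's symbolic conversion, which picks an elementary function for every edge, can give good or useless equations on identical reruns. People delivering those equations need repeats within seeds.

Your mill, however, will evaluate the splines themselves. No functions get picked, and the network's own score reproduces closely at a fixed seed. Go ahead with ten seeds, once each. Choose the network on validation data, then report its test score with the median and range.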